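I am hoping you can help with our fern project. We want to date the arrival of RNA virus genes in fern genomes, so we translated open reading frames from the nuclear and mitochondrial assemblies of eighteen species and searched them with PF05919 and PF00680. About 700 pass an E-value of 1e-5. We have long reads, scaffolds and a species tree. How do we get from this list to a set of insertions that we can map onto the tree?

A hit arises when a protein resembles the sequences used to train a profile, whatever that profile is called. The training alignments for your two have included reverse transcriptase (RT) relatives alongside viral RNA-dependent RNA polymerases (RdRps). Ferns carry maturases, group II introns and many retroelements, so much of your list could be RTs. Tighter E-value or coverage limits will not reliably remove proteins that a profile was trained to find. The first three steps below matter most.

1. Infer a tree from each profile's source alignment, and label RdRp and RT groups using members with established functions or domains.
2. Run hmmbuild on each group separately, holding back some known RdRps and RTs as controls. If your release has no RT group, omit the split but still compare candidates with RTs.
3. Score all 700 against both profiles and compute RdRp bits minus RT bits. Keep positive values. Put the controls through the procedure, and use their differences to decide which margins are too close to call.
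4. Remove survivors with a strong BLAST match to RT or an RT-like PalmScan core.
5. Require at least two of the following: a PalmScan RdRp core, Foldseek above 100 bits between the predicted structure and an RdRp, BLASTP above 50 bits against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to the nearest known RNA virus. These are rules of thumb, and their evidence overlaps.
6. Put RTs in the candidate tree, since otherwise everything must land beside a virus.
7. Confirm each insertion with long reads extending into flanking fern DNA.

Matching an uncharacterized plant protein is no reason for rejection, because some are unlabelled RdRps. Screen such entries out of your negative controls too. Report the number left after each step, and map only the confirmed insertions.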